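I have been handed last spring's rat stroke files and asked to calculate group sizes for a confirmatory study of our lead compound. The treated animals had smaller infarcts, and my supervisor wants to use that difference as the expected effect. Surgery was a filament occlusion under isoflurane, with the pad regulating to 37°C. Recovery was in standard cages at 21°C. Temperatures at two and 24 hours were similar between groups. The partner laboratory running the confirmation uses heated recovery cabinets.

Before calculating anything, I need to know what temperature that effect belongs to. Waking promptly does not mean regulating properly. Our rats, vehicle included, probably sank to around 34.5°C some 45 minutes after leaving the pad, well before anyone checked. I cannot rely on stroke fever as compensation, since even warmed hypertensive rats may sit at just 37–38°C after occlusion.

Matching groups do not settle it. Cooling protects brain tissue and could have amplified the compound's effect. That synergy is unproven, and the dip is extrapolated from rats without stroke, but our effect may shrink in heated cabinets, leaving the confirmation underpowered.

I will request a sham and stroke pilot under both recovery conditions, with five-minute implanted logging for 24 hours and cage-side air readings. Our warmed cages will sit half over a 37°C mat for six hours, or longer if necessary. I will tabulate each rat's minimum, time to minimum and time below 36°C by treatment. Then I will size the study for the smallest worthwhile benefit at measured normothermia.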